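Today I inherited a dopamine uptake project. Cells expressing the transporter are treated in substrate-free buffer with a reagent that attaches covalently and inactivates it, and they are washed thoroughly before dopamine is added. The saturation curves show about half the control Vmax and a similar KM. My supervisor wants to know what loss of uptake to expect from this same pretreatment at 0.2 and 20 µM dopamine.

Substrate can shift a cycling transporter toward its inward-facing form, and a reversible inhibitor that prefers that form then binds better. In that setting I would distrust a steady-looking KM and compare IC50 at low and high substrate, since potency might differ severalfold.

Does that apply here? Our reagent is covalently attached, and the excess is gone before any dopamine arrives. There is no binding equilibrium left for dopamine to pull on. The pretreatment has fixed the number of working transporters, and the survivors should behave normally. A lower Vmax with the same KM is just what I would expect.

So I will do the ordinary calculation. I subtract nonspecific uptake, fit both curves with a shared KM, and take f = Vmax(treated)/Vmax(control), with its confidence interval. Treated uptake is then f × Vmax(control) × [S]/(KM + [S]).

My answer is that we should lose about half at both concentrations. I will keep the treatment time and reagent concentration the same, and measure initial rates soon after washing, before fresh transporters reach the surface.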